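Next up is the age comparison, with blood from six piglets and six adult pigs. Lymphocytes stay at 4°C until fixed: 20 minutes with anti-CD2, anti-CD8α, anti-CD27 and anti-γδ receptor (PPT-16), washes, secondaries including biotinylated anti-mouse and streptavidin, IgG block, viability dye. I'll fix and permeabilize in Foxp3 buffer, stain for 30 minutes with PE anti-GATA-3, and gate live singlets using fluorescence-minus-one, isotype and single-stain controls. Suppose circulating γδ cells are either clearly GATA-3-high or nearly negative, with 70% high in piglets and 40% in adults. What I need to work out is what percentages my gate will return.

The gate will report the true proportions provided that staining neither changes GATA-3 nor creates false PE signal. The first candidate is PPT-16, because an antibody against the receptor complex, crosslinked by a secondary, can stimulate T cells, and stimulation can alter GATA-3. To change the percentages, however, cells would have to make or destroy enough protein to cross between two well-separated populations. That generally takes hours at physiological temperature. At 4°C, signalling is strongly slowed and protein synthesis and degradation are practically halted, and fixation follows without warming. The same reasoning covers crosslinking of CD2 and CD27.

The secondaries could also do a second job. Their free binding sites could capture the PE antibody, if it is mouse-derived or cross-reactive, making surface-labelled γδ cells appear GATA-3-positive. This would have to lift nearly negative cells into the high gate. The IgG block, assuming the usual mouse IgG, occupies those sites beforehand, and a matched PE isotype in the fully stained sample would reveal residual capture. Streptavidin can bind endogenous biotin, but it is applied while live cells are intact and their biotin-containing enzymes are inaccessible.

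Finally, fixation and permeabilization can dim surface labels or lose cells. A distorted percentage would require substantial selective loss of one GATA-3 subset from the γδ gate. The surface antibodies are already bound, Foxp3 buffer is designed to retain and expose nuclear transcription factors, and modest dimming would leave a clear population identifiable. Provided the viability dye is the fixable kind, it will still exclude sticky dead cells afterwards.

The gate should therefore return about 70% GATA-3-high cells in piglets and about 40% in adults, expressed as a share of live singlet γδ cells. The difference of roughly 30 percentage points should be preserved with the protocol as written.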